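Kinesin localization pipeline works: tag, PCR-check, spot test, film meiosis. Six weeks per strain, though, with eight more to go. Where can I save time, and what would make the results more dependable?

The biggest saving is to run the strains in parallel, since much of those six weeks is waiting for growth. I would do two batches of four, started two weeks apart, which could finish all eight in about three months if microscope time allows.

Order all the primers now, and use one tagging cassette and one parent. Ideally, transform an h90 strain that already carries mCherry-tubulin or a red pole marker, which removes the later crosses. Screen about eight colonies per gene by colony PCR across both junctions, and freeze positives immediately. If a locus resists tagging, move from 80-base homology arms to 300 to 500 bp. Run spot tests together while the first mating plates are set up, and take snapshots before booking long sessions. Multipoint acquisition then gives you many zygotes per recording.

For dependability, keep two independent clones per kinesin and sequence the fusion junction. The main gap is that a spot test reports on vegetative growth, and most fission yeast kinesins are dispensable for that, so a dead fusion could pass. Add a count of four-spored asci, about 200 per clone, and compare spore viability with the parent. Even with normal mitosis and spore counts, a tagged motor can be partly defective in meiosis I, since abnormal spindles often finish dividing. Use your movies to compare spindle length and timing with the parent during assembly, metaphase and anaphase B, and quantify localization only in phases that match. Where the mutant has a known phenotype, such as pole protrusions for pkl1, score it in meiosis I with the tubulin marker. If a fusion fails, try a longer linker or tag the other end under the native promoter.

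Keep medium, temperature and acquisition settings fixed, and aim for around 20 zygotes per strain across three days. Include the parent without GFP to show normal spindle behaviour, autofluorescence and bleed-through, and reuse your finished strain, once checked, as a reference between batches. For faint motors, try mNeonGreen before tandem GFP, which is more likely to alter behaviour.

Filming will become the bottleneck, so book those sessions now and stagger the mating plates to supply fresh zygotes for each.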